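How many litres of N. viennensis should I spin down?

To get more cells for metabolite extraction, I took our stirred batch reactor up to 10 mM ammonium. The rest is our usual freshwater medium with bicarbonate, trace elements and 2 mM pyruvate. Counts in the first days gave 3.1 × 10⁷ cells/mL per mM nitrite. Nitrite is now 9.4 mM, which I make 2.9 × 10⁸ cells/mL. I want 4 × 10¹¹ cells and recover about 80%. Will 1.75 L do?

Best answer: Probably not. You could end up with only about two thirds of what you want, because you increased ammonium without increasing pyruvate.

These archaea get their carbon from CO2, but they go through pyruvate as it soaks up the peroxide they generate. When too little remains, they can stop multiplying and still oxidize ammonia. Your calculation credits all that late nitrite as new cells.

Count a sample now if you can. Otherwise, budget for a plateau of roughly 1.8 × 10⁸ cells/mL with that recipe. The volume becomes 4 × 10¹¹ ÷ (1.8 × 10⁸ × 0.8), or about 2.8 L.

Next time, provide pyruvate at half the cumulative molar ammonium or more, meaning 5 mM for your 10 mM, and watch for bacterial contamination. Topping up today may gain little, since the ammonium is almost gone. The exact minimum has not been established, so carry your counts through to the end of the run and check that they keep pace with nitrite.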